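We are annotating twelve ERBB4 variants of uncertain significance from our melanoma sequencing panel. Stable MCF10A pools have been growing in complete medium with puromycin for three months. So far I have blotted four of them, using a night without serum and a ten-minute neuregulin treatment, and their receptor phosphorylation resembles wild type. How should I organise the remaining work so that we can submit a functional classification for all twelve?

Test all twelve by blotting after eight days in serum-containing medium without EGF. Include the four you have already run, because overnight starvation and a short pulse can make an activating receptor indistinguishable from wild type. For now, those four are undetermined.

1. Return to early-passage vials and confirm ERBB4 expression. After three months with EGF, wild-type expression may have dwindled despite puromycin, distorting every comparison.
2. Plate the variants, wild type, empty vector and the established activating variant S303F in complete medium, leaving room for eight days of growth. Put these controls in every batch.
3. On the following day, day 0, wash the cells and supply medium lacking EGF but containing 10% serum and the remaining supplements.
4. Give half the wells of each line 50 ng/mL neuregulin-1β from day 0 onward. Keep one feeding schedule throughout.
5. In parallel, seed 2,000 cells per well in 96-well plates and use identical media. Calculate growth as day 8 viability over day 0 viability, then normalise to wild type, which itself promotes growth with neuregulin.
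6. Lyse the blotting cultures on day 8 and detect phospho-ERBB4, total ERBB4 and a loading control. Phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK provide supporting evidence.
7. For each medium, calculate (variant phospho/total) ÷ (wild-type phospho/total). Show total receptor as well, because deprivation can alter it.

Submit a variant as activating if its value is reproducibly above one, preferably with enhanced growth. Disregard negatives from any batch in which S303F fails to stand out. Take the other negatives into a second system, such as Ba/F3 cells deprived of IL3, since transforming variants often score in just one model.

This schedule has been examined with few variants, and there is no validated fold-change threshold. Use independent repeats of your controls to judge how reliably it separates them in your hands.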